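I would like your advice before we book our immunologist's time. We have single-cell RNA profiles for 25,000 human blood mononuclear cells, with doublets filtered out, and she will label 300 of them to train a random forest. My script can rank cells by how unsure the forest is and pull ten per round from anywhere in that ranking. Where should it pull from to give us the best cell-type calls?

Pull from the extreme uncertain end. A gentler setting at the 75th percentile sounds like protection against residual doublets, yet it consistently leaves you with a poorer classifier than random draws would.

Have her begin with 20 cells, chosen by rotating through your expected blood types and taking the strongest remaining marker expresser for each. Then label the ten with the highest entropy and refit after every batch. Seeded this way, the approach dependably outperforms random draws. Discard only picks independently confirmed as doublets or debris, and keep going to 300.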